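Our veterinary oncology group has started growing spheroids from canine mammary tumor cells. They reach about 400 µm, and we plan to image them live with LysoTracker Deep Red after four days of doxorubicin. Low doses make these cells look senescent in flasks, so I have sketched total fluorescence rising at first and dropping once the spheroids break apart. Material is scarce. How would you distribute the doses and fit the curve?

You are summing fluorescence over whole spheroids, and your controls will keep growing during those four days. Deep Red collects in viable outer layers, so an arrested spheroid should give less total signal than a control, even if it looks a little brighter. I would replace your hump with a descending curve.

This changes your dose range. The signal may halve at severalfold less drug than it takes to break spheroids apart, so clustering doses near disintegration could miss the midpoint. Use threefold dilutions from a clearly lethal concentration down to one indistinguishable from vehicle.

Include a caspase-3/7 probe during treatment, with drug-only wells to check doxorubicin's own fluorescence. Then load 20 nM Deep Red and image at a fixed time as uptake levels off, probably around eight hours. Normalize to vehicle and fit a falling sigmoid, allowing two steps if arrest and killing separate.

Support for this behavior comes from a narrow set of human models. Measure ATP in the same wells and look for EC50 agreement within about twofold.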